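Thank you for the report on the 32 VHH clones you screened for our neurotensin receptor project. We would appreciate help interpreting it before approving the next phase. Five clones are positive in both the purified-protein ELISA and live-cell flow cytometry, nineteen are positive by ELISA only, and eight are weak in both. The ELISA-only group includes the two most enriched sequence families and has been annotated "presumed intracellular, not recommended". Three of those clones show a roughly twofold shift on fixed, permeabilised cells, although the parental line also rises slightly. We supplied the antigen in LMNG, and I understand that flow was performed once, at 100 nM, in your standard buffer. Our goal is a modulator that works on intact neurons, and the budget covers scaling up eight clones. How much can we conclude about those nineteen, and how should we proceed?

We can conclude only that the nineteen bind the LMNG preparation and did not stain cells under one ligand-free condition. "Presumed intracellular" overstates the evidence and should read "unresolved". Some may bind the extracellular face only with a ligand present, for example by contacting both receptor and drug. Intracellular binding could still explain many, but a twofold shift with rising parental background does not establish it. They could also bind weakly, need a particular receptor conformation, or recognise a tag or detergent-exposed surface.

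I recommend advancing the five double positives and holding three slots for a short retest. Which ligands were used during expression or purification, even if washed out, and does the antigen carry stabilising mutations or a fusion partner? Either could have favoured a form absent from the cells.

Using small-scale material, we should first stain receptor-expressing and parental cells with each clone at 250 nM, in duplicate and at 4 °C to prevent internalisation. Conditions should include no ligand, those exact ligands (analogues may fail), neurotensin and two dissimilar antagonists. We would preincubate with 10 µM ligand for 30 minutes and keep 5 µM present through washes and acquisition, then titrate all nineteen from 10 nM to 3 µM with and without ligand. Bivalent versions of the two enriched families would help reveal weak binding. An ELISA against an unrelated, similarly tagged protein in LMNG would expose artefacts, while intracellular expression with a receptor recruitment readout would test the annotation directly.

Please fill the remaining slots with distinct families that bind intact cells, or otherwise reserve that money for cell-based reselection. Ligand-dependent clones are candidate allosteric modulators, although one needing a synthetic drug would need it on neurons too. Since binding does not guarantee modulation, all candidates should have a calcium or IP1 assay, with and without neurotensin and any partner ligand, before full scale-up. For ligand-dependent clones, we should also check for slowed radioligand dissociation, which signalling assays can miss.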